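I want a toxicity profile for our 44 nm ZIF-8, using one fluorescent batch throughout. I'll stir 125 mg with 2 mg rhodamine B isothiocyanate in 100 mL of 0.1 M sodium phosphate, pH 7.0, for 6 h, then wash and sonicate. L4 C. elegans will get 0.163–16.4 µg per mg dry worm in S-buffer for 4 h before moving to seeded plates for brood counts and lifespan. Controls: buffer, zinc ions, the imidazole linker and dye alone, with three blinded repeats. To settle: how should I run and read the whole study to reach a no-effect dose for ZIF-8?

Let's follow a particle from the moment we drop it into the labelling flask. It is a network of zinc and 2-methylimidazolate with a large exposed surface. At pH 7, the linker is readily protonated and phosphate captures the zinc as an insoluble salt. Our 125 mg contains roughly 0.55 mmol of zinc, facing 10 mmol of phosphate. Attack should begin within minutes, and after six hours we expect extensive, possibly complete, conversion. We then wash away the released linker and sonicate what is largely dye-stained zinc phosphate. It can still look like a perfectly good fluorescent suspension.

Any surviving ZIF-8 next spends four hours in S-buffer, with about 50 mM phosphate near pH 6, so it degrades further while the worms feed. Dissolution in the gut would be part of ZIF-8's real toxicity, but conversion beforehand changes what we are testing. None of our controls would reveal this, and the zinc control would itself precipitate in S-buffer.

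As written, then, we would get a no-effect dose for a zinc phosphate-rich product, so we need to change the preparation first. We can label in ethanol or methanol or, better, use unlabelled ZIF-8 for toxicity, since the dye is only loosely held. We disperse it just before dosing in a phosphate-free medium that the worms tolerate, such as dilute saline near neutral pH. We check powder diffraction and electron microscopy after preparation and after a four-hour mock exposure, and measure dissolved zinc. Once the material passes, we run the dose series with matched zinc and linker controls, add zinc phosphate, and rinse the worms before plating. Our no-effect dose is the highest dose at and below which brood size and lifespan stay within preset margins of controls, reported also in µg/mL and for a four-hour exposure. If nothing responds, we report it as at least 16.4 µg per mg.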